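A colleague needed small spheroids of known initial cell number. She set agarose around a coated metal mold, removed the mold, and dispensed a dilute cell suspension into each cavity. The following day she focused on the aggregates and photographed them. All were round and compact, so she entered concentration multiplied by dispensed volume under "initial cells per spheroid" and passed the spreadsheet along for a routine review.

A seeding count records what entered a well, which is only the most that its spheroid could have started with. Pulling a mold out can damage agarose, and the roughened walls hold cells mechanically even though the gel is non-adhesive. Coating the mold is no assurance against this. Most caught cells can still be there days later, and the others compact without them, so these photographs cannot support the column heading.

Losses may run from a tenth to a half, making her entry as much as double the truth. The evidence for that range is slight, and she should not use it to adjust the spreadsheet. I recommend these measurements instead.

1. Establish actual delivery by counting about ten test dispenses from a stirred suspension.
2. At a stated starting time, image several wells per casting batch through their entire depth. This matters most, because stranded cells lie above the plane she photographed. Fluorescent labeling in spare wells will help.
3. Calculate starting number = cells delivered − cells outside the aggregate, and collected fraction = starting number ÷ cells delivered.
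4. Compare the result with nuclei counted in a few young aggregates, before appreciable division.
5. List seeded and starting numbers separately, giving the standard deviation, number of wells and time.

If virtually nothing lies outside the aggregates, she can use the delivered count. Until she knows, the heading should read "cells seeded per well," with a note that incorporation was not measured.

Should losses be heavy or erratic, she could form wells without a mold. Put 100 µL of 1.5% agarose at 40 °C in each well of a 96-well plate. Through a flat-tipped needle of 260 µm bore, centered 3 mm above the liquid, blow filtered 25 °C air at about 10 L/min for 30 seconds. Adjust distance and flow together until a cavity forms without oscillation, then confirm by imaging that cells clear the walls.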